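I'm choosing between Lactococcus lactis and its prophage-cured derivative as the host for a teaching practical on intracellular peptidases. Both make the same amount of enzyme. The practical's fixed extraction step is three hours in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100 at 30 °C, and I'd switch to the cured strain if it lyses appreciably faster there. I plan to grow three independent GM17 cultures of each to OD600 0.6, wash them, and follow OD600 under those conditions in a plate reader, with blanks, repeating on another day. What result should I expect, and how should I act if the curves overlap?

Let's start with what makes these cells lyse. Washed lactococci in buffer are broken open mainly by their own peptidoglycan hydrolases, especially AcmA, with Triton encouraging the process. Curing prophages should leave those host enzymes in place. It does remove phage holins and endolysins, but these are largely repressed in uninduced cultures, and losing any leaky expression would tend to slow lysis. So we expect both curves to fall at similar rates, perhaps with the parent slightly ahead, although an incidental cell wall change in the cured strain could reverse that.

Could an overlap mislead us? We might miss a difference that appears only after prophage induction or in ageing cultures, but we are choosing a host for this particular extraction, and the test uses its buffer, detergent, temperature and duration. Growth could mask lysis, except that washed cells in phosphate have nothing to grow on. Harvesting both at OD600 0.6 controls for growth phase, and three independent cultures repeated on another day should reveal any difference large enough to matter in a class.

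We might also worry that turbidity is an indirect measure of enzyme release. However, these are closely related strains with equal enzyme content, and cell wall breakdown both clears the suspension and frees the peptidases. Settling could perturb the readings, but ordinary mixing before each read deals with that, and we have no particular reason to expect an artefact that exactly cancels a large difference in lysis.

There is little risk, then, of this comparison pointing us to the wrong host, and we can run it as planned, expressing each blank-corrected curve as a fraction of its starting OD. If the curves overlap within the scatter between cultures on both days, we conclude that curing gives no useful advantage under these conditions and keep the parent strain, with no further testing.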